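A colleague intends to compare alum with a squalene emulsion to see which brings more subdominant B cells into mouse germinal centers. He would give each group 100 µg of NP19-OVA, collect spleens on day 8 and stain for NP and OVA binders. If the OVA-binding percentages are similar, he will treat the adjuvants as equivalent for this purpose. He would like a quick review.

The staining is appropriate, but I would change the antigen. In alum, NP19-OVA yields day 8 germinal centers in which OVA binders make up no more than about 2% of B cells. From that floor, poorer recruitment would be almost invisible, and a modest improvement could be lost in background. Two similarly tiny percentages would not establish equivalence.

Reducing the NP load brings OVA-specific cells in. With alum, NP9-OVA makes them a substantial minority, which is just the population he wants to study. NP3-OVA reverses the order and makes NP the trailing specificity. He should expect density to matter in the emulsion too, and confirm that in a few wild-type mice.

For the main experiment, he should cross both adjuvants with both conjugates. He should record NP-PE binders, OVA-tetramer binders, their ratio and germinal center size per animal. An adjuvant that helps subdominant cells in general should lift OVA's share with NP9 and NP's share with NP3. A gain for OVA under both would suggest a preference for that specificity.

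I recommend the pilot, followed by this four-group design if both populations are readily measurable.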